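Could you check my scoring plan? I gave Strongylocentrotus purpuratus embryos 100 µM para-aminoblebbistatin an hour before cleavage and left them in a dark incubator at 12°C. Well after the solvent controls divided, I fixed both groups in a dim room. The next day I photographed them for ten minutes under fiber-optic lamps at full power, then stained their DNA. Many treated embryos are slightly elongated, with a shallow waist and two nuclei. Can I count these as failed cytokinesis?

Yes, score each embryo with two nuclei in one continuous cytoplasm as having failed to divide by the time of fixation. Strong lamps matter when embryos in this drug are alive, since 5–7 minutes of intense white light can restart furrowing without washout, despite the compound's reputation for photostability. Yours were fixed a day before they met the lamps, so photography could not have restarted anything.

Code the samples so that you are blind to treatment, and choose fields systematically. Classify each embryo as unfurrowed, slightly constricted, deeply furrowed or fully divided, and record its number of nuclei. Focus through doubtful cases to distinguish a single cell from two closely pressed blastomeres. For each dish, divide the number of undivided binucleate embryos by the number of fertilized embryos scored, and compare that fraction with the solvent controls.

Elongation and a shallow waist are expected during this arrest, and two nuclei appear because nuclear cycles continue, although with a delay. Report the fixation time and use the samples you have.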